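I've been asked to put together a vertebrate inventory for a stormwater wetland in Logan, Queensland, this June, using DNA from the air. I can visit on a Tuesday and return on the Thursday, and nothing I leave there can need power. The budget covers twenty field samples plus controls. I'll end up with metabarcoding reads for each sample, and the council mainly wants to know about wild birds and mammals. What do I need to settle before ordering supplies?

These reads begin as shed cells and fragments that drift onto a surface, and they only become names if the DNA is then extracted and amplified. So I have to settle the surface and the kit as one choice.

My instinct would be paraffin gauze, since dust sticks to it. But at this sort of site in winter, that could cost me half my list. Even with Zymo Quick-DNA, its best partner, it returns about half the taxa of larger, differently mounted dry cotton extracted with DNeasy Blood & Tissue. I shouldn't write that paraffin inhibits PCR. It might, or it might impair extraction, or cotton's area and mount might simply catch more.

Nor can I use any kit on the shelf. Cotton barely beats paraffin when both go through Zymo, and MagMAX can leave either without one identified wild species. Paraffin with Zymo would serve for common domestic animals, pooled over collectors and both primer pairs, but the council wants wildlife.

Here is what I'll do.

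1. On Tuesday I'll hang twenty sterile cotton squares, 7.5 × 7.5 cm, on steel rings. New taxa are still appearing at twelve collectors, so I'll spend the whole allowance.
2. On Thursday I'll bag them individually, keeping unexposed gauze as blanks.
3. I'll put each whole square through Blood & Tissue with a one-hour lysis and two 50 µL elutions, letting the first stand for five minutes before spinning.
4. I'll set up Mamm02, with human blocker, and V12S-U separately, because one pair alone finds only around two thirds of what both find.
5. I'll run triplicates for 40 cycles, pool each set, sequence, and combine the detections.

Those bench settings work, although I can't claim they are optimal, and my report must say that some wildlife will be missed. Today's order is cotton gauze, steel rings, Blood & Tissue, the blocker and both primer pairs.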